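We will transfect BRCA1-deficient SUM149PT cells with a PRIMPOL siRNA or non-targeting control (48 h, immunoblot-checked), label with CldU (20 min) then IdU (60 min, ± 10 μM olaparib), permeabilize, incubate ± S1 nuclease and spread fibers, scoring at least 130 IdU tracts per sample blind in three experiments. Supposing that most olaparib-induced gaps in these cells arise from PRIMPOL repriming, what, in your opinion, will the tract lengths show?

The first thing I'd check is whether the scales suit the assay. At roughly 0.5–1 kb per minute, your IdU pulse labels 30–60 kb, or about 12–23 μm. Even one or two effective cuts per tract would remove several micrometres, well above optical resolution. Gap filling competes with detection, but 10 μM olaparib inhibits PARP within minutes, there is no chase, and BRCA1 deficiency impairs filling, so many gaps should survive until S1 treatment.

Residual PRIMPOL could hide the rescue if gaps were so dense that shortening had saturated. However, with a few gaps per tract, an 80–90% reduction in repriming would leave many tracts free of them. Incomplete knockdown is therefore more likely to leave slight S1 sensitivity than to erase the difference.

The siRNA might also alter fork speed through unintended targets, but comparing the same cells with and without S1 largely controls for that. To mimic rescue, it would have to suppress gaps independently or shorten tracts so severely that cuts became hard to see. The former is unlikely, and the latter would be obvious in your samples without S1.

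I expect olaparib-treated control cells to show clearly shorter IdU tracts after S1, by perhaps 20–40% as a rough estimate. PRIMPOL depletion should largely remove that shortening, leaving similar lengths with and without S1. Drug-free samples should show little or modest shortening. Without S1, olaparib may also lengthen control tracts, an effect that knockdown should reduce.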